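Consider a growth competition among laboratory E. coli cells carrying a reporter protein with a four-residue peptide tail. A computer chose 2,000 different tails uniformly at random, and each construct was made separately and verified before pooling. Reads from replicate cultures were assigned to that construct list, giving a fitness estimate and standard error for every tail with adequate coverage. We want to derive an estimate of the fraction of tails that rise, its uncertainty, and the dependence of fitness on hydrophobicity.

Count each tail as one observation and use an ordinary binomial interval. The justification follows from how entries reach the table.

1. Identify the draws. When a library's members are discovered by sequencing, one founder may contribute many rows through mutation or biased construction. These relatives can pass read filters and appear in every replicate. If m of them share an outcome, one draw is counted m times, distorting the rate and understating its uncertainty. Such rows need clustering into families. Here, each row is a separate computer draw, and descendants cannot extend the list.

2. Work out what resemblance means. With L random positions and residue frequencies p, unrelated peptides differ at about L(1 − Σp²) positions. For peptides dozens of residues long, a near match therefore implies shared ancestry. With four residues, however, there are only 20⁴ = 160,000 possibilities, each having 4 × 19 = 76 single-substitution neighbors. A tail has about 2,000 × 76/160,000 such neighbors in this pool, or roughly one, purely by chance. Clustering would merge unrelated draws.

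3. Estimate the rate. Let n tails pass the coverage threshold and k rise significantly. Each contributes one success or failure, so the estimate is h = k/n.

4. Derive its uncertainty. Each outcome has estimated variance h(1 − h), and averaging n outcomes divides this by n. An approximate 95% interval is h ± 1.96√[h(1 − h)/n]. Use a Wilson interval if hits or misses are few.

5. Fit the predictor. Regress fitness on hydrophobicity with one row per tail and weights of 1/SE². There is no shared ancestry for a family effect to absorb.

6. State the scope. Harmful tails may have disappeared before the first sample, so report n out of 2,000 and apply h only to detectable tails. A rise means that a tail beat the population mean, which does not establish a benefit.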